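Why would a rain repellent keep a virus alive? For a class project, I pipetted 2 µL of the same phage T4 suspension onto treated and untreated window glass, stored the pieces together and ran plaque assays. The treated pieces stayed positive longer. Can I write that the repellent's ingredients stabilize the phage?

You can't say that yet. Drops bead on repellent glass, packing the same phage into less area, and denser deposits remain infectious longer even without helpful ingredients.

Photograph a drop on each surface beside a ruler and calculate infectious units per wetted square millimeter. Then rerun with that number equal, ideally by covering identical areas with identical inocula. If the liquid pulls back, use concentration = target density × footprint / drop volume, and report doses and drying times. Add a tenfold dilution on both surfaces. Only an advantage that survives matching suggests something beyond beading.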